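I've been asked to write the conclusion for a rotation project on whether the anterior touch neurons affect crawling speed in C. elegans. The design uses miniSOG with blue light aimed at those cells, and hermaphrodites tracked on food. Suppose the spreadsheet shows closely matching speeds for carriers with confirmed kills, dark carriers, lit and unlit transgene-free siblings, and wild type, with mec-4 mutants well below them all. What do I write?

I would distrust this null if the dark carriers were slow themselves, as touch-neuron miniSOG worms can be. That finding, from one strain and uneven across labs, is the reason to check each line's baseline. Here the dark carriers equal both their transgene-free siblings and wild type, in an assay that picks up slow mutants. Whatever produces the dark defect is not slowing these animals, and light alone does nothing. The ordinary sibling comparison stands, so I'll write that the anterior touch neurons are dispensable for crawling speed in this assay.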